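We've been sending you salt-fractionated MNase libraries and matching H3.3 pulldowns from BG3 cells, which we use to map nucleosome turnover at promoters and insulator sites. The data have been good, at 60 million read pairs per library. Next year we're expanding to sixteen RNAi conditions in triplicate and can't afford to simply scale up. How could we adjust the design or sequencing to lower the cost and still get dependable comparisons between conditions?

I would keep the triplicates and save on depth and the number of fractions. About 15 to 20 million pairs per library is a reasonable starting point for comparing classes of promoters and insulators in the fly genome, and cuts sequencing by at least two thirds.

Test this first by downsampling your existing libraries to 5, 10, 20 and 30 million pairs and rerunning the analysis. Choose the lowest depth that preserves replicate agreement and the smallest effect you care about, counting in windows of 500 bp to 1 kb. Class averages may hold at 5 to 10 million, whereas individual sites and nucleosome positions need more.

The same data will show which fractions are redundant. If the H3.3 pulldown and its matched input support your conclusions, run only those throughout, giving 96 libraries plus controls. Keep an input for each condition, since knockdowns can change occupancy and solubility. Freeze the other fractions and sequence them for the interesting hits, or retain the low and high salt pair if solubility is itself your readout.

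Reserve a few libraries for metabolic labeling of new histones (CATCH-IT) in controls and key hits. At dCTCF-bound H3K27me3 boundaries, low-salt H3.3 can peak where turnover is lower than in neighboring chromatin, so even reproducible data can give the wrong direction. This may vary between cell lines, so check it in BG3, allowing for nucleosome occupancy and using GAGA factor sites, where both signals rise, as a positive control. Group insulators by bound protein and boundary status, and report H3.3 alone as enrichment.

Paired 50 bp reads are sufficient, although a shared high-output run with longer reads can be cheaper, so compare quotes per million pairs. Use unique dual indexes and check pool balance with a shallow run. At this depth library preparation may dominate the bill, making half-volume reactions worth a pilot. Capture of your target sites pays only if the panel is small and will be reused.

Process each replicate as a complete batch, with two control RNAi samples such as GFP or lacZ, and include batch in the model. Confirm knockdown and comparable digestion before making libraries. If global H3.3 changes are plausible, add a fixed proportion of foreign chromatin that your pulldown recognizes, since ordinary normalization would hide them. Record cell growth as well, because slower division can raise H3.3 without faster turnover.

You can then top up borderline comparisons from the existing libraries.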